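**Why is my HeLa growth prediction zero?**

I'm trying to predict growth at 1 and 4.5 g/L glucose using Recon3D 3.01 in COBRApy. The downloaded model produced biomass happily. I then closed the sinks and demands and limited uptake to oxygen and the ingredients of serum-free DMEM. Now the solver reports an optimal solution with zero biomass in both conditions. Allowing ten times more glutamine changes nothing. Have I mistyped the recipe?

**Best answer:** Even a correct recipe gives zero. Nothing converts the model's real fatty acyl-CoAs into Rtotal, Rtotal2 and Rtotal3, the placeholders its phospholipids require. A triglyceride sink was supplying them. Leave it shut, since it also imports carbon and energy.

Add these cytosolic reactions instead:

- stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

The equal shares are an assumption. Test each donor with a temporary demand, watching the octadecadienoyl isomer because humans cannot make linoleate. Finally, confirm growth, and check that closing all uptake prevents ATP and carbon production.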